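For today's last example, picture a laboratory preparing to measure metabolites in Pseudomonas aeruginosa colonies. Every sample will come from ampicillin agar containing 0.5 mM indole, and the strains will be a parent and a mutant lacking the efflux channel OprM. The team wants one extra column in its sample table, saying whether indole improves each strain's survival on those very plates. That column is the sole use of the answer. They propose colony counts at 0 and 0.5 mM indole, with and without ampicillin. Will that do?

A survival measurement belongs to the indole concentration at which it was made. On ampicillin agar, P. aeruginosa without OprM is unprotected at one concentration and protected at another. The same is true of mutants without the pump protein MexB or the β-lactamase AmpC. So when you want to announce that a gene is required, one negative result is too little. You retest below and above that concentration, with the parent and antibiotic-free plates alongside.

You have probably spotted OprM in our example and are ready to prescribe a dose series. But look at what the column is for. It describes samples grown at 0.5 mM, and every sample is grown at 0.5 mM. Imagine that the mutant proved to be beautifully protected at some other dose. Would any entry in the table change? None would, because no sampled colony was grown at that dose. The proposed design measures exactly what the team needs.

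Here is how they carry it out. They grow independent cultures of both strains and make serial dilutions. They spot these on the four kinds of plate, using the same ampicillin dose as for the metabolite samples. They enclose the indole plates apart from the others, since indole vapour is enough to protect the related species P. putida. At 24 hours they count colonies and correct for dilution, noting a detection limit for any empty spot.

Then they make two divisions for each strain. They divide the ampicillin count by the antibiotic-free count at 0.5 mM, and they do the same at zero. If the first fraction reproducibly beats the second, the entry reads "protected at 0.5 mM". If it does not, the entry reads "protection not detected at 0.5 mM".

Both entries are accurate descriptions of the samples. So tell the team to run the four plate types as proposed and fill in the column.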